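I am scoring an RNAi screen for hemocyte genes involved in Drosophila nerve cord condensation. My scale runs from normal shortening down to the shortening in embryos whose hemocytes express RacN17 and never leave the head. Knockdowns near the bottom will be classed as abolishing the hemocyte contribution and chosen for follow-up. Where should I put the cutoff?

Replace your bottom reference first. Hemocytes stuck in the head keep loading it with collagen IV, and those embryos suffer gut herniation, distorted cords and worse condensation than hemocyte loss produces. A knockdown that abolished the contribution could therefore look only partial. Use a hemocyte-free serpent mutant, confirming by stages 13–14 that even the head lacks cells. With S as the fraction of length lost, score each line as [S(control) − S(RNAi)]/[S(control) − S(hemocyte-free)], and pursue scores near one. Evidence on the gap between references is limited, so measure both.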